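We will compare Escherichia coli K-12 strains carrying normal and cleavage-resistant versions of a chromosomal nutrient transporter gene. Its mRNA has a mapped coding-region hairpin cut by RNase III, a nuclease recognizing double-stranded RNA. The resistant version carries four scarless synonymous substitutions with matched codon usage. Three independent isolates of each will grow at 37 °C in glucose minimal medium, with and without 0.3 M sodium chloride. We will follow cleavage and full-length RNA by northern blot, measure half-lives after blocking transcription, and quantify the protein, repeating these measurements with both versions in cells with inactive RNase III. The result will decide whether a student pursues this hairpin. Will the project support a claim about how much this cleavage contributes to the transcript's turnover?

The northern blots will give you full-length band intensity over time, and the slope of its logarithm gives a decay rate. Because competing decay routes add as rates, the normal transcript's rate minus the resistant transcript's rate estimates what cleavage contributes. For illustration, half-lives of two and four minutes correspond to 0.35 and 0.17 per minute, attributing about half of turnover to the cut.

That subtraction assumes the substitutions change only cleavage. Even with matched codon usage, they could alter folding, ribosome movement or access for RNase E. However, you are comparing both versions without active RNase III, where neither can be cut by it. Any independent effect of the substitutions should persist there, while a difference caused by cleavage should disappear. Your design therefore tests this assumption directly.

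Inactivating RNase III also disturbs ribosomal RNA processing and raises polynucleotide phosphorylase levels, which would confound a simple comparison of mutant and wild type. Your main estimate comes from two alleles in otherwise normal cells, and both alleles share those disturbances in the control background, so this concern largely falls away. Incomplete resistance would make you underestimate the contribution, but following the cleavage products will show whether substantial cutting remains.

Salt could change both transcription and RNase III activity. Measuring decay after transcription stops separates synthesis from stability, and each medium has its own matched comparison. The block itself perturbs cells, but bacterial messages typically decay within minutes, and both alleles receive the same treatment. Three independent isolates should reveal a substantial difference, while their scatter will set an upper limit on a small one. Protein measurements then show whether the change carries through to expression.

Yes, I am confident that this design can support a quantitative claim about the cleavage's contribution under the conditions you test, including a finding that it contributes little. Go ahead as planned, and let the result decide whether the student takes on the hairpin.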